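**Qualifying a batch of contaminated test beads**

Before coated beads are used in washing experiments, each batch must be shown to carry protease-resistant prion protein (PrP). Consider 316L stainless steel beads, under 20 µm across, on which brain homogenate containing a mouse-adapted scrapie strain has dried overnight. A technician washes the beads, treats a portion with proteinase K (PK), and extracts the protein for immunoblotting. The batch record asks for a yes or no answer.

A batch qualifies when its PrP outlasts a digestion that clears matched uninfected beads. A change in band position is unnecessary. Although PK shortens disease-associated PrP in homogenate by about 6–8 kDa, protein digested on steel can appear as a dimmer copy of the undigested pattern. Contact with the metal may hide the cleavage sites, but this explanation is unproven. Applying the homogenate rule could therefore reject a properly contaminated batch.

The test uses eight samples.

1. Coat a control batch with uninfected brain, copying the drying and washing exactly.
2. Take two portions each of infected beads, control beads, infected homogenate and control homogenate.
3. Add PK to one of each pair at a starting concentration of 25 µg/mL. Incubate at 37°C for 30 minutes, keeping the beads suspended.
4. Without removing the liquid, which may contain released fragments, add reducing sample buffer. Hold at 95°C for 10 minutes.
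5. Run the supernatants as infectious material, matching bead lanes by bead quantity. Develop with a core-directed antibody and inspect both 25–35 and 19–30 kDa.

Enter "yes" when the blot meets all of these requirements.

| Sample | Without PK | With PK |
|---|---|---|
| Control homogenate | PrP present | Blank |
| Infected homogenate | PrP present | Shifted core |
| Control beads | PrP clearly present | Blank |
| Infected beads | PrP present | PrP present, shifted or unshifted |

The control beads carry the argument, because they show that binding alone does not save normal PrP. A barely visible starting band makes their clearance uninformative, and a surviving band calls for PK titration. Infected beads need not retain any set fraction of their signal.

Evidence for the unshifted pattern is qualitative and narrow. Another strain, surface or harsher digest may produce a shift, so each laboratory should establish its own pattern with this panel.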